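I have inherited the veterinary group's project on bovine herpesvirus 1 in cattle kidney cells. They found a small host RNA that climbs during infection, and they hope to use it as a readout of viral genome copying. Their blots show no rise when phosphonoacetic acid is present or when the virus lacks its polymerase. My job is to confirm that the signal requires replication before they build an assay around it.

I should first test an existing regulatory mutant that cannot replicate yet transcribes heavily, like ICP4-deficient HSV-1. Both of their blocks also reduce viral RNA, which alone might erase the signal. I cannot assume a bovine counterpart behaves identically, so I will check its genomes by qPCR and compare viral reads per million spike-in reads across all conditions, spiking equal amounts of total RNA before ribosomal depletion. If it induces without amplifying, replication is not strictly required. If it fails while making less viral RNA than inducing infections, my question remains open.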